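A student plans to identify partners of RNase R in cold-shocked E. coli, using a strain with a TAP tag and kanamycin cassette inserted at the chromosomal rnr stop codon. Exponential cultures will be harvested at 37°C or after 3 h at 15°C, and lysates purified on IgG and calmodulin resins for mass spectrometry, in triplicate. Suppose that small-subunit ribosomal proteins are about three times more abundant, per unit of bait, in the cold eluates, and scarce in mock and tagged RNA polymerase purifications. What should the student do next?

The enrichment is scarce in both controls, which argues against resin or tag background. A C-terminal tag could alter RNase R stability and blunt its cold induction, but the native promoter is retained and the comparison is per unit of bait, with the same tag at both temperatures. A different amount of bait is therefore unlikely to create a selective threefold gain in small-subunit proteins. Their recovery as a group suggests that RNase R associates with the 30S particle, more so in the cold.

The student should next test that association independently, by running 37°C and 15°C lysates on sucrose gradients and immunoblotting to see whether RNase R co-sediments with 30S subunits.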